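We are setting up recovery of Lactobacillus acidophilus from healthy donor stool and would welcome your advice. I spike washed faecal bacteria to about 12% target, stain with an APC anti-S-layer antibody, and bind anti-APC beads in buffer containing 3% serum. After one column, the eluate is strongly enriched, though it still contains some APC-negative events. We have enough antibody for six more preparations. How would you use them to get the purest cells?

The standard response is to titrate the antibody and wash the column harder, but neither deals with faecal bacteria bound directly to correctly labelled lactobacilli. I would try releasing them with trypsin.

Take one preparation through bead binding and divide it. Wash both halves in separation buffer for 5 minutes at 13,000 × g, removing the supernatant thoroughly because your serum would inhibit digestion. Treat one pellet with about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, and give the other buffer alone. Fluorescence and bead capture can withstand this exposure. Put each over a conditioned column, wash three times, and elute in 500 µL away from the magnet.

This has little validation across strains and antibodies, so inspect the surface staining and measure eluates and flow-throughs against pure-culture gates. APC-negative events should become scarcer in the treated eluate while target numbers hold. If they do, treat your remaining five preparations likewise. If target numbers slip, try a shorter exposure. Confirm purity with plates and sequencing, since a positive event can conceal an attached bacterium.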